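Preparing a sample can create molecules that are then credited to the living cell. When leaves are extracted without buffer, for instance, mild acidity turns the metabolite arogenate into phenylalanine. Plants rich in arogenate therefore seem to hold more phenylalanine than they do. The error escapes notice because the product is something that the analyst expects to find.

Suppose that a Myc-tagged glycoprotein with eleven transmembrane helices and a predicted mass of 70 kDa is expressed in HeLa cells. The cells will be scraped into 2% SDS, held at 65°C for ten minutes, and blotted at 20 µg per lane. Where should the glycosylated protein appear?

Here again, a sensitive molecule meets an extraction that is assumed merely to release it. Whatever the extraction converts will read low, and the product will read high. Hot SDS corresponds to the acidity, the monomer to arogenate, and an irreversible aggregate to the surplus phenylalanine.

The positions must be learned from membrane proteins themselves, and will vary. Hydrophobic helices bind SDS atypically, so the glycosylated monomer may be a weak band near 60 kDa. Even at 65°C, most of the protein can end up in a crisp aggregate band about a quarter higher, in the mid-70s, exactly where a glycoform would be expected.

Assign neither band until you have compared preparations. Freeze-thaw some of the same cells with protease inhibitors, and pellet the membranes at 100,000 g for 30 minutes at 4°C. Extract overnight in cold 1% dodecyl maltoside, spin again, and leave the supernatant overnight in reducing SDS buffer at room temperature. Run it beside the heated extract. If the upper band is an aggregate, it should weaken in the gentle lane while the monomer strengthens.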